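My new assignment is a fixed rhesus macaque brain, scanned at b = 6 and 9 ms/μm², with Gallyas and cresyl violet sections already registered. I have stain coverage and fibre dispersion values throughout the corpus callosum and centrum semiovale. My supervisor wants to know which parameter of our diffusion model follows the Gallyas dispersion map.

Dispersion leaves the spherical mean unchanged, and little else distinguishes it from losing axons. My dispersed voxels probably have less myelin, so a lone dispersion regressor could borrow a small mean shift and convincingly imitate extra-axonal space replacing axons.

I'll therefore regress each shell's mean and anisotropy on coverage and dispersion from both stains jointly, centred and with an intercept. Then I'll compare the adjusted Gallyas dispersion slopes with simulated parameter changes. Falling anisotropy with flat means would support orientation dispersion. Refitting with dispersion alone will show whether adjustment mattered.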